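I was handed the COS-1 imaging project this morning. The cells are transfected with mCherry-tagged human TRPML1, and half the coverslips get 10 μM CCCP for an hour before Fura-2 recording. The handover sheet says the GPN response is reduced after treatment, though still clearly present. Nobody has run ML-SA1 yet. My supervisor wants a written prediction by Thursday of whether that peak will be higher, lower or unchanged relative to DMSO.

First I must ask what the pretreatment does to gating. CCCP produces ROS, and ROS keep TRPML1 more likely to open. The weak GPN response could thus be the footprint of a channel that has been leaking for an hour.

My instinct was to write "lower," reasoning that with so much channel, only the supply can matter. But overexpression doesn't establish that. Flux still goes roughly as channels × open probability × driving force. If I kept two thirds of the driving force, anything beyond a 1.5-fold gain in opening would come out ahead. I'll predict a higher ML-SA1 peak and leave its size to measurement.

I need an agonist dose with headroom, since saturation could hide the gain. I'll run the probes side by side on different coverslips in zero Ca²⁺ plus 1 mM EGTA, then express each rise over baseline relative to DMSO. Opposite shifts would suggest tonic activity. The leak would still be an inference, so I'll book the patch rig and look for a larger basal endolysosomal current that 5 mM N-acetylcysteine prevents.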